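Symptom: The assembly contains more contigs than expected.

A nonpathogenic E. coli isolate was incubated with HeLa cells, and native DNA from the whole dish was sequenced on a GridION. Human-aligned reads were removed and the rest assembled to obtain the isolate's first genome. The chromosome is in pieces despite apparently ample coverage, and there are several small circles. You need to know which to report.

Likely cause: Unaligned does not mean bacterial. Human repeats escape subtraction, exaggerate coverage, snarl the graph and circularise.

Fix: Additionally require Dam adenine methylation, which human DNA lacks.

1. Repeat basecalling with your flow cell's 6mA model, retaining MM and ML tags.
2. Map to a complete human reference with mitochondria, reserving mapped reads as controls.
3. At Dam sites found within each read, treat probabilities over 0.8 as positive and under 0.2 as negative. Ignore the rest.
4. Initially keep unmapped reads with three or more calls, at least half positive. Tune this on score histograms until hardly any controls qualify.
5. Recalculate coverage as retained bases over genome size, subsample if necessary, and reassemble.

Verification: Look for a simpler graph containing dam. Report circles that are methylated and match no human repeats. Pursue missing small plasmids in discarded reads and by PCR. This fix has had little testing, so compare it with your original assembly and one from equally many random unmapped reads.

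Limits: It cannot handle amplified libraries or Dam-negative isolates, or distinguish Dam-positive species.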